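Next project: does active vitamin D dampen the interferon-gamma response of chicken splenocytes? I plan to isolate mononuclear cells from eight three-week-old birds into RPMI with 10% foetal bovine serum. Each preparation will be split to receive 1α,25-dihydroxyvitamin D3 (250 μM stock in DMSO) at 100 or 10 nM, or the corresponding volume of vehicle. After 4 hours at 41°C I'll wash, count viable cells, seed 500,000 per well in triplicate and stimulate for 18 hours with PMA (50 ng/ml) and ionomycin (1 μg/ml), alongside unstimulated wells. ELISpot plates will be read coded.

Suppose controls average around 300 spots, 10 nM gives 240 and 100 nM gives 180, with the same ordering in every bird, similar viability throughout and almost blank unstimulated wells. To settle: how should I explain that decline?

Could DMSO be shifting the baseline? The dilutions are 1:2,500 and 1:25,000, giving just 0.04% and 0.004%, below levels that usually disturb lymphocytes. It is also washed out before stimulation, and controls receive matching volumes, so solvent cannot account for the gap. Equal viable inputs and similar viability argue against cell loss, blank unstimulated wells show that the spots are induced, and the same ordering in all eight birds makes chance very unlikely. Active vitamin D therefore reduces, dose-dependently, the number of splenocytes secreting detectable interferon-gamma in response to PMA and ionomycin, by about 20% at 10 nM and 40% at 100 nM.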